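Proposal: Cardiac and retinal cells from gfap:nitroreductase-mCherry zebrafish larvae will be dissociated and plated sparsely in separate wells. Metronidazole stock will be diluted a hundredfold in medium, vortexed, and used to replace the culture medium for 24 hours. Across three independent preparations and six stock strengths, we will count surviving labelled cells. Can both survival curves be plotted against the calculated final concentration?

Review: Exposure is being inferred from an amount divided by a total volume. That can mislead when some cells meet the dose before it has spread. In intact larvae, metronidazole injected into the caudal vein can ablate heart cells without detectably depleting retinal cells bearing the same transgene, probably because the heart receives it first. A whole-body average would wrongly dismiss that selective route.

Such an effect needs unmixed drug to reach cells, however, and here the medium is vortexed before it touches them. Neither population is upstream, and both receive the concentration you calculate. Plot both curves against stock concentration divided by 100, normalise each to its own vehicle wells, and treat the three preparations as your replicates.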